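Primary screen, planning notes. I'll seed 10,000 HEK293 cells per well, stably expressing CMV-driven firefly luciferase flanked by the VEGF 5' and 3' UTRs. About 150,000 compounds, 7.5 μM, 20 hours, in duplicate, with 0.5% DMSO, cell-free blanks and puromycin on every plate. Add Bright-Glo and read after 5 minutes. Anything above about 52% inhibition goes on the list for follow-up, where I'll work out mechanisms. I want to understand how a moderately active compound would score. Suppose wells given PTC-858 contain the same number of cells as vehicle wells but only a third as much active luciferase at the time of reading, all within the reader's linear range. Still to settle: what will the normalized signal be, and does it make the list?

I'm comparing compound wells with vehicle wells that have the same cell number, DMSO concentration, reagent and read delay. With substrate in excess and the reader in its linear range, light should be proportional to active luciferase. The cell-free blanks remove the additive background, and glow decay should cancel when wells are read at matched times.

One thing that doesn't cancel is the compound itself, which is still present at lysis. It could absorb light or inhibit luciferase, and during the incubation it could have suppressed the CMV promoter, transcription or translation without involving the VEGF UTRs. Could that alter the score? I've already supposed that a third of the active enzyme remains at reading, so the route to that reduction doesn't change the arithmetic. Absorption by a few micromolar compound should be slight and would only push it further past the cutoff. These alternatives are real possibilities for the mechanism, but my list only claims reduced reporter signal, and follow-up with a reporter lacking the VEGF UTRs can address them.

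The other mismatch is that puromycin wells may retain some signal, so they aren't necessarily equivalent to blanks. After 20 hours, that residue should be small. If I used puromycin to define full inhibition and it left, say, 5% of the vehicle signal, the score would rise from about 67% to 70%, which leaves the decision unchanged. To miss the list, the wells would have to read about 48% of vehicle, nearly one and a half times their expected signal, and I see nothing here to cause that.

I expect a blank-subtracted normalized signal of about 0.33, or 33% of vehicle, corresponding to about 67% inhibition. PTC-858 clears the 52% threshold by roughly 15 percentage points and makes the follow-up list.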